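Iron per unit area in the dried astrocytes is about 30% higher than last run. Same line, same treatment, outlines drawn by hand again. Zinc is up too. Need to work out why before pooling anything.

With iron and zinc both up, my best bet is a shared scale factor, most likely calibration. I'll first compare the other elements, cell areas and total iron per cell between runs, since that separates most of the causes.

- If everything is up by a similar factor, including the window's silicon signal, I should suspect calibration or flux normalisation. I need to check the standard values, detector distance, incident flux monitor gain and dead time correction, then refit both runs identically, each against its own standard. Silicon is only a rough guide, as it depends on window thickness and air path.
- If totals per cell agree but areas are smaller, it's the outlines or cell spreading. An area just 23% smaller gives the whole 30%, and leaving out thin astrocyte processes raises the mean. I'll redraw both sets with one threshold rule on sulfur or scatter, blind to run. If the area difference survives, the cells spread less or shrank more, and totals per cell are the better measure.
- If cell-free regions have more iron and zinc too, it's background or contamination. Subtracting a local blank from each map should remove a uniform contribution, while hot spots need masking.
- If totals and metal-to-sulfur ratios remain higher after those checks, the preparation or cultures probably differed. I'll compare serum lot, passage, confluence, fixation and rinse times. Very different potassium would point towards different leaching during preparation.

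The most direct test, if I can get an hour of beam, is to rescan a few old cells alongside new ones and the standard. If the old cells now read 30% higher too, it's the measurement.

I can pool once an identified correction brings the runs together. Otherwise, I'll compare treated cells with their own run's controls and include run as a blocking factor, with independent cultures as replicates. Either way, I'll keep one window in the desiccator as a reference for every future run.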